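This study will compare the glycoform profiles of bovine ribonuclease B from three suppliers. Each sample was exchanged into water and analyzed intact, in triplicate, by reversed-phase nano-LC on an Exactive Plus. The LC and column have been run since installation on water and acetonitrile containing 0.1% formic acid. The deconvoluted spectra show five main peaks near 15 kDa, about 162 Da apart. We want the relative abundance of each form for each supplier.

The mobile-phase acid is formic acid, and neither the sample solvent nor the LC supplies trifluoroacetic acid (TFA). When TFA is present, it can cling to protein ions and produce satellites in 113.993 Da steps that resemble extra glycoforms. These may survive in-source dissociation and call for gentle activation in the collision cell. That cause is absent here, and the observed spacing matches one hexose, 162.053 Da. We will therefore analyze the existing runs as usual.

1. We will deconvolute every run with the same settings, using a retention window that covers the entire protein peak.
2. We will match the five masses to the protein carrying high-mannose glycans with five to nine mannoses, allowing for its disulfide bonds.
3. We will divide each glycoform's intensity by the total for all five in that run.
4. We will report means and standard deviations by supplier, noting that repeat injections describe only analytical variation.

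Assignments will be listed as proposed compositions, because intact mass does not establish linkage or branching.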